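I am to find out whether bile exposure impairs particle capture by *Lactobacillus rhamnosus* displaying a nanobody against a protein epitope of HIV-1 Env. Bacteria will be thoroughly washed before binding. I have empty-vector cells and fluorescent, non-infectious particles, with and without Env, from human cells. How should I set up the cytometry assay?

Bile dissolving the particles is the obvious fear, but washing removes it first.

Less obviously, my reference has a reactive surface of its own, and a reference that outdoes the sample's background cancels genuine signal. Geochemists meet this when freshly crushed rock, probably activated by grinding, yields more extract than weathered rock. If my Env-free particles behave similarly, surviving capture could look like none.

Such particles do overstate background on this species, probably because producer-cell glycoproteins catch on bacterial lectins. I will bind in PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside, which removes most of that sticking and spares nanobody capture. Since bile might change the surface, I will initially test both particles on both strains, exposed and unexposed, with and without sugar. For each condition, capture will be display minus empty-vector signal with Env-bearing particles.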